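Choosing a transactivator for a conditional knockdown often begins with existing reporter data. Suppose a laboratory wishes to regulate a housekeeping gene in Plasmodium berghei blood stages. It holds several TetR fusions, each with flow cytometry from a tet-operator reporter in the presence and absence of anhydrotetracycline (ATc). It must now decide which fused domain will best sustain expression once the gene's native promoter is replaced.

Selection should begin by establishing what each domain adds. Picking the largest fold repression is unreliable, because TetR alone can produce ATc-sensitive expression in this parasite. A tightly repressed fusion may supply no more transcription than the bare repressor, even when its domain performs well in a related species.

Compare the candidates with a TetR-only line, keeping all constructs at one copy and matching their locus, promoters, reporter and protein abundance. For untreated parasites of the same stage, fold activation is (fusion − wild type) / (TetR-only − wild type), calculated from mean fluorescence. Where the denominator approaches zero, subtract TetR-only from the fusion instead. Only a significant excess across independent experiments is attributable to the domain.

An excess does not guarantee enough expression for the target gene, and a weakly expressed gene might manage without one. Use a constitutive reporter to judge scale, and assess repression separately. In the finished knockdown, confirm normal growth without ATc and protein depletion with it, and examine any late outgrowth for loss of regulation.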